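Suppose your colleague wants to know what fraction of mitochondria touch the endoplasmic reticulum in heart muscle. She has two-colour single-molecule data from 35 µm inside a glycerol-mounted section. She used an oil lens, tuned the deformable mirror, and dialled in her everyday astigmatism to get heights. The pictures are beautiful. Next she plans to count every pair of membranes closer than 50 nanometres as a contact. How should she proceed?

She should first secure her z axis. Correction leaves higher-order spherical aberration at that depth, so spots become rounder, heights collapse, and separate membranes can appear to touch. Recalibrating won't bring back the sensitivity. She needs to reacquire with more astigmatism. How much? Have her simulate the point spread function at 35 µm with her refractive indices, removing only what her mirror corrects. Then she raises the simulated astigmatism until width difference against z matches her coverslip curve. She applies that amplitude, repeats the calculation for other depths, and only then counts contacts.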